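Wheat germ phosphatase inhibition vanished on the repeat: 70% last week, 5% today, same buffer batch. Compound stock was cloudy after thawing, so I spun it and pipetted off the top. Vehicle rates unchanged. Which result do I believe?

Last week's 70% is the better bet, though it still needs confirming. The cloudiness was almost certainly precipitated compound, so you spun much of it out and assayed a depleted supernatant. Unchanged vehicle rates suggest the enzyme is fine.

1. Make a fresh stock from solid, at a lower concentration if necessary, using dry DMSO if that's your solvent. Absorbed water is a common reason for precipitation on thawing. If you have no solid, warm the original tube with its pellet to 37 °C and sonicate until clear, treating the concentration as approximate.
2. Run dilution series of the fresh stock and today's supernatant side by side, with matched solvent, no-enzyme blanks and a molybdate or vanadate control. Check that the wells stay clear.
3. Repeat the fresh series with 0.01% Triton X-100, because poorly soluble compounds can inhibit by forming aggregates.

If the fresh stock inhibits with and without detergent while the supernatant stays weak, believe last week's result. If detergent abolishes the inhibition, it was probably aggregation and isn't worth chasing. If even fresh stock does nothing, check the compound's identity and purity by LC-MS, and treat the 70% as unreproduced.

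Store the new stock in tightly capped single-use aliquots, and redissolve any cloudiness before pipetting.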